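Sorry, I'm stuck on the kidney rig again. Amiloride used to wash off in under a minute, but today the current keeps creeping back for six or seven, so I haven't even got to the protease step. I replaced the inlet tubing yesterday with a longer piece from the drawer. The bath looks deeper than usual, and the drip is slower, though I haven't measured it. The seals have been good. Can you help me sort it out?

This sounds like slow bath exchange caused by the new tubing. A longer or narrower line reduces gravity flow, and a deeper bath takes longer to clear. Amiloride shows this up badly because 10 µM is about a hundred times its IC50, so you need to remove nearly all of it before the current fully recovers.

Start by collecting from the inlet for a minute. Around 2 to 3 ml/min suits most small chambers. If it is low, check for kinks, trapped air or a tight clamp, then refit the old tubing or match its length and bore. Raising the reservoir will get you through today. Keep the section between the manifold and chamber as short as possible, since its volume delays every switch.

Then lower the suction tip to restore the usual depth. Slower inflow shouldn't deepen the bath by itself, so the outlet has probably been nudged or partly blocked. Clear any salt and check the vacuum and waste trap. As a guide, washout takes about seven bath volumes, which is roughly a minute for 0.3 ml at 2 ml/min, but seven minutes for 1 ml at 1 ml/min.

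You can test the repair without spending a cell. Put an open pipette where the cell would sit, switch to half-strength saline and back, and time the junction current shift. Dye works too. A long delay before anything changes means dead volume in the line, whereas a slow tail means too much bath volume, too little flow or a stagnant corner.

If exchange is fast but amiloride still lingers, replace the drawer tubing with fresh stock, since it may be releasing something from its previous use, and check that the amiloride valve closes fully. Failing that, position a local perfusion outlet beside the cell.

Once two amiloride applications each wash off within a minute to about the same baseline, go ahead with the protease. If that's trypsin on mouse tubules, keep cycling amiloride and read at a fixed early time, since the response can peak and then fade. Try three minutes for 20 µg/ml, checking the timing in a pilot. Compare with mock-treated cells at the same time, because late connecting tubule and early collecting duct currents can creep up on their own. Mark the bath level and reservoir height for next time.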